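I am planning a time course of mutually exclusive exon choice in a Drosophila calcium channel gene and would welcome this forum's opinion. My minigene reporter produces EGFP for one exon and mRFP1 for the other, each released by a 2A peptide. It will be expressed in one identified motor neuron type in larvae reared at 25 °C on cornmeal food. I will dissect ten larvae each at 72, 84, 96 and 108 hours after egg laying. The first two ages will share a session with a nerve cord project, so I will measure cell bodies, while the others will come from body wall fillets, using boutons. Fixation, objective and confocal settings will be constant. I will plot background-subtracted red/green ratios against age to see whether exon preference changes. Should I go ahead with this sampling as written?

I start by asking what sets the red/green ratio besides splicing. Each signal reflects synthesis, maturation, movement and degradation of its protein. That matters because the measurement moves from cell bodies to boutons between 84 and 96 hours, so age and location change together.

Could the two locations be equivalent? The 2A peptides release soluble proteins of similar size, so channel trafficking should not sort them, and a ratio cancels differences in volume. That is reassuring, but the proteins are made mainly in the cell body and take time to travel down the axon. Boutons may therefore hold an older pool. If EGFP and mRFP1 mature or decay at different rates, that pool could have a different ratio with identical splicing. It could also lag behind a real switch.

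Do constant fixation and confocal settings rescue the comparison? They remove procedural variation, but cell bodies within the nerve cord and boutons on muscle differ in depth, scattering and autofluorescence. Background subtraction cannot correct unequal attenuation of the two colours, and small background errors weigh more heavily in dim boutons.

Could I correct for location afterwards? No age has both measurements, so I could not tell a location offset from a developmental step. More larvae would only make that ambiguous step more precise. The comparisons of 72 with 84 hours and 96 with 108 hours would survive, but I could not join them into one curve.

I would not go ahead as written. I would measure cell bodies at all four ages, keeping the nerve cords from the later dissections and mounting them as in the early sessions. I am confident this removes the confound, although I cannot say how large the artefact would have been. I would expect any real switch to appear delayed and smoothed, because previously made fluorescent protein persists.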